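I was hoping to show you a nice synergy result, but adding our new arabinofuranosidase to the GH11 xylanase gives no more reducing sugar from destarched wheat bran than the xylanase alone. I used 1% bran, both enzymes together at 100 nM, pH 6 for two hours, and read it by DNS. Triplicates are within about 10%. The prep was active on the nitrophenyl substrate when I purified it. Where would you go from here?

I would first check whether the enzyme releases arabinose from real xylan, since nitrophenyl activity does not guarantee that. Incubate 0.5% soluble wheat arabinoxylan overnight with 1 µM enzyme, with and without GH11, and run bran alongside. Measure arabinose by HPAEC or an enzymatic kit, and repeat the nitrophenyl assay at pH 6.

1. If arabinose comes off bran, DNS probably hid the effect, because a modest gain disappears within 10% scatter. Lower GH11 to about 10 nM so that it does not plateau early, use 0.5 to 1 µM arabinofuranosidase, and sample at 0.5, 2, 6 and 24 hours.
2. If only soluble arabinoxylan works, access is limiting. Bran is heavily substituted and ferulate cross-linked, so try alkali-extracted bran xylan or add a feruloyl esterase.
3. If only the nitrophenyl substrate works, test arabinoxylan oligosaccharides and sugar beet arabinan, as you may have a pectin enzyme.
4. If nothing works, check the original assay pH, then make a fresh prep.

Borrow a known GH62 as a positive control, and include each enzyme alone and a bran blank. For synergy, the mixture must exceed the sum of the separate enzymes. Extra xylose and xylobiose would be the most convincing result, since DNS also counts the released arabinose.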